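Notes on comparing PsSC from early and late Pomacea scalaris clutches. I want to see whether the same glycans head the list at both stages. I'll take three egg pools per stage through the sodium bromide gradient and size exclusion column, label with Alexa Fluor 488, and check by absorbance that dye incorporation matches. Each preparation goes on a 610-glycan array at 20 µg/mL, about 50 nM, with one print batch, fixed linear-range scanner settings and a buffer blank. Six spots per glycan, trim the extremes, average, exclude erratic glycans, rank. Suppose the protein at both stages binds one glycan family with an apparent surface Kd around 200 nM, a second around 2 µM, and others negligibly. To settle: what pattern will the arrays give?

Within the scanner's linear range, spot brightness should follow the amount of protein bound. With protein in excess, fractional occupancy is approximately C/(C + Kd).

For the first family, this gives 50/(50 + 200), or 20%. For the second, it gives 50/(50 + 2,000), or about 2.4%. At comparable printing densities, the first should therefore be roughly eight times brighter.

Could using a single concentration hide the preference? It would if both families were near saturation, when strong and weak ligands look alike. That would take several micromolar protein, and 50 nM is fourfold below even the tighter Kd, so most of the tenfold affinity difference is preserved. Multivalent binding needs no further correction, because these are already apparent surface values. Washing will probably remove more protein from the weaker family, which would widen the gap while leaving the order intact.

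Between stages, the affinities are the same by assumption, and dye incorporation, print batch and scanner settings are matched. A modest difference in active protein concentration would brighten or dim both families nearly in proportion. For example, at 40 nM the occupancies would be about 17% and 2%, still around eightfold apart. Glycans with similar affinities within a family may swap places through printing and measurement noise, but they should do so as much between pools of one stage as between stages.

Early and late clutches should therefore give the same pattern. The 200 nM family will head both lists, the 2 µM family will form a faint second tier at roughly an eighth of that signal or less, and the remaining glycans will sit near background in no meaningful order.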